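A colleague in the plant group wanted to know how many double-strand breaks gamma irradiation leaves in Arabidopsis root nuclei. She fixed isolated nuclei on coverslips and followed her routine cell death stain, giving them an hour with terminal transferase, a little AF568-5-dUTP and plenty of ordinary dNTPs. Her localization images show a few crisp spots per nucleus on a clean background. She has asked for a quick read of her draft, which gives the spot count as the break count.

The draft's numbers are likely to be too low, however clean the images look. A cell death stain can afford to miss ends because dying nuclei have so many. Here each unlabelled break drops out of the result. The enzyme seems to incorporate bulky dye nucleotides slowly, so abundant ordinary dNTPs can fill an entire tail before any dye is added.

She should stain fresh nuclei with a fivefold dye excess, 50 µM AF568-5-dUTP to 10 µM total dNTPs, and extend the reaction to 12 hours at 37 °C. About 100 µL of buffered mix with 4 µL of kit enzyme covers one coverslip, which must stay moist and dark. She should then wash three times in PBS.

The existing counts cannot be rescaled, because the size of the loss is unknown. The replacement recipe is itself only qualitatively optimized, so she should try several times and dNTP levels on one irradiated batch, seeking a plateau in background-subtracted counts with a low no-enzyme control. She also needs unirradiated nuclei and a break marker such as Ku, since other free 3′ ends can be labelled.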